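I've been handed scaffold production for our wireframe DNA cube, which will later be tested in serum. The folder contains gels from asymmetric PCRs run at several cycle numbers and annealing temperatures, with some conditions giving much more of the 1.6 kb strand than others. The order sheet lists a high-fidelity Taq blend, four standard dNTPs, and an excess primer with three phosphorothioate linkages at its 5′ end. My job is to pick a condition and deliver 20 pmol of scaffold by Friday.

My first thought is whether picking the strongest clean band could mislead me. It can when the reactions differ in their share of α-thio-dNTPs. Those place modified linkages throughout the scaffold, and folding gives out before amplification does. In that case I would stay near 15–20% and judge by assembly and serum survival.

But these reactions contain only standard dNTPs. The sulfur comes from the primer, so every scaffold has the same three modified linkages at one end and an ordinary backbone everywhere else. Changing cycles or temperature cannot increase that number. I can optimise for yield and purity as usual.

1. I'll compare lanes with equal loading and choose the condition giving the most full-length single strand, cleanly separated from the double-stranded product and shorter fragments.
2. I'll repeat it with 1 µM excess primer, 20 nM limiting primer, 200 µM of each dNTP and 2 mM MgSO₄, including a no-template control.
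3. I'll gel-purify the strand and measure how many picomoles one 50 µL reaction provides. Dividing 20 pmol by that figure gives the number of reactions, and I'll add a margin for handling losses and a test fold.
4. I'll run that many, pool them, purify the product and confirm its size and concentration.
5. I'll anneal a portion at 20 nM with 200 nM of each staple in TAE containing 12 mM MgCl₂, then do our routine gel and microscopy checks. If it folds badly, I'll look at strand purity, the staple mix and the annealing programme.

There is no substitution level to tune for this job. On the handover sheet I'll note that the modification is confined to the 5′ end. It does nothing to stop nucleases cutting within the strand, so whoever runs the serum test should expect the cube to behave much like an unmodified one.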